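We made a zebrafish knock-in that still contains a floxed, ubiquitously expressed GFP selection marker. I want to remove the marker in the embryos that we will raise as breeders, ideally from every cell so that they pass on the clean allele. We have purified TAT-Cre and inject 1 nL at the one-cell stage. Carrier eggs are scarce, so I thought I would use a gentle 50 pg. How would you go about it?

Use 1 ng, injected into the cell as 1 nL of 1 µg/µL. A 50 pg dose would waste your eggs. Such amounts suit repeatedly translated mRNA, but protein is not replenished, and even 0.5 ng mostly gives partial excision. With a ubiquitous reporter, 1 ng leaves about two thirds of carriers healthy and fully converted, and marked toxicity appears at around tenfold more. Your locus may behave differently, so double the dose if healthy larvae retain green patches. Raise the GFP-negative carriers, and confirm excision by PCR in their offspring.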